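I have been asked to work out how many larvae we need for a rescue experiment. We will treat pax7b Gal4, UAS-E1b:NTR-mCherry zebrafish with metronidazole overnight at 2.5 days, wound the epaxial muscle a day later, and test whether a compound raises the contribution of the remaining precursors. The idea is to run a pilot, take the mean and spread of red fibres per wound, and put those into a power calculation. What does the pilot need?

The calculation will only be as good as my definition of a new red fibre. In this line, wounding after ablation makes fibres go red quickly and then fade. Including them would inflate the ablated baseline by an unknown amount, and with so few real new fibres, even a small addition could matter. I could end up sizing the experiment around something other than precursor contribution. Vehicle and unwounded fish would give me no warning, because the effect appears in neither.

1. I will keep ablated and vehicle larvae individually and image the same somites in 3D, with settings fixed, before wounding, about two hours later, and at one and two days.

2. I will mark fibres that are red before the wound, as many superficial ones may be, and leave them out of the new count.

3. I will score fibres that gain lasting label after the first few hours, with vehicle larvae showing the expected timing. Early, fading fibres get a separate tally.

4. If early label persists or shows up in vehicle fish, I will check for fusion before excluding it. I would first try imaging about every ten minutes to catch a mononucleate cell merging as the colour spreads.

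5. I will check ablation by comparing intact red mononucleate precursors with vehicle counts, omitting fast-moving phagocytes that carry red debris. I expect most precursors to go, but not all. A second reporter under the same driver will show cells that the transgene misses.

6. I will calculate the mean and variance per larva, and the resulting sample size, with and without the exclusions, because their effect on accuracy is unknown.

This endpoint describes the labelled precursors' contribution and does not measure total repair. I will base the animal request on new, lasting label at two days and use the same imaging schedule in the rescue experiment.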